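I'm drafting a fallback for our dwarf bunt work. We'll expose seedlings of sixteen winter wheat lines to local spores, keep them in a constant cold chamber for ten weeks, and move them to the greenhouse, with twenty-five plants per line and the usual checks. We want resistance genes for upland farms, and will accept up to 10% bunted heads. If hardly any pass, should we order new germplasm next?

Before replacing the plants, consider that they will have been challenged in a stand-in for their real habitat. Living things often lose contests in such places that they would win at home. *Staphylococcus aureus* is stopped by targocil in broth, yet in serum it can go on amassing the wall polymer that the drug targets, even at much higher doses. That discrepancy is unexplained.

Your chamber and greenhouse are the stand-in, and they might make sound genes look defeated. This happens with common bunt, probably because lengthy chilling weakens some resistances and helps infection. I can only suspect it for dwarf bunt, particularly as that fungus naturally infects during long cold spells under snow, so your chamber could be fairly realistic.

Your next move should be a field trial, because exceeding 10% indoors doesn't establish that a gene is overcome. Sow all sixteen lines in autumn at an upland site with dependable snow cover, applying the same spore batch to the soil surface. Use at least two randomized blocks and two seasons, and distrust passes if the susceptible check is lightly infected. Compare the settings for each line, and replace only those that repeatedly fail outside.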